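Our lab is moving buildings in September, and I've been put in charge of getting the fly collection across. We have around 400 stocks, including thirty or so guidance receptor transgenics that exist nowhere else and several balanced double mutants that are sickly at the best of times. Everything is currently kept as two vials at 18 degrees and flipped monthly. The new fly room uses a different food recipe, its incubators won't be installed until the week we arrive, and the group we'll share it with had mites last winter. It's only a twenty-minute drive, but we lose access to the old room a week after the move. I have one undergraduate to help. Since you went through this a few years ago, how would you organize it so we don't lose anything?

I haven't moved a collection myself, but I'd organize it so that no irreplaceable stock ever has all its copies in one place. Untested incubators, new food and mites are bigger risks than the drive.

1. Now, inventory everything and send the unique transgenics and sickly doubles to a mite-free lab elsewhere. Have them keep copies until you've had two good generations in the new room.

2. Three months ahead, or as soon as possible, test the new food on the weak stocks and a few healthy ones for two generations. Arrange a supply of the old recipe to cover the transition.

3. Six weeks ahead, expand priority stocks to four to six vials, keeping weak ones at 22 to 25 degrees with extra yeast. Handle these and check their markers yourself, while your undergraduate labels and flips the routine stocks.

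4. Two weeks ahead, flip everything and keep the old vials as spares. Vials containing larvae will survive even if the adults die. Split the collection into two complete sets.

5. Arrange temporary space, ideally a working incubator away from the shared room. A room steady at 18 to 22 degrees will also do. Log the new incubators' temperatures for at least three days before trusting them.

6. Move the first set on day one, in insulated boxes in a precooled car, and never leave it parked. Move the second around day five, after checking the first, leaving two days spare. Keep the sets in separate incubators.

7. Ask to inspect the neighbors' old vials for mites before arrival. Use tight plugs, separate trays and your own pads and brushes, and wipe benches with 70% ethanol. If mites appear, isolate affected stocks and transfer adults every few days for several rounds.

8. Check priority stocks twice weekly and the rest weekly for two months. Discard a parent vial only once its replacement has larvae.

If time runs short, protect the off-site backup above everything else.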